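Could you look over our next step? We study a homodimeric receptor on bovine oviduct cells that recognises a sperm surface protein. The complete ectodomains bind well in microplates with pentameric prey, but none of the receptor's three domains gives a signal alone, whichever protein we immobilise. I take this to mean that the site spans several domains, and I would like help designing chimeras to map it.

Hold the chimeras and test all three domains by surface plasmon resonance (SPR). A homodimer's binding domain can look dead in both plate orientations yet retain nearly full affinity on a chip. Capture biotinylated domains, complete ectodomain and a tag-only reference in equimolar amounts, then inject freshly gel-filtered, monomeric sperm protein at 0.1 to 10 times the intact KD. Specific, saturable binding with near-intact affinity identifies the main site. Nobody knows how often this works. If nothing binds, check folding and oligomeric state before trying adjacent pairs or forced dimers.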